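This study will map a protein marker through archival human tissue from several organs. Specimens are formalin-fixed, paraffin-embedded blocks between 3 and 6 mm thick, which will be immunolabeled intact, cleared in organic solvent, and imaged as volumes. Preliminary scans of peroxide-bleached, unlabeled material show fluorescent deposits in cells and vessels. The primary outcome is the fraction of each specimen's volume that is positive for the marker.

In thick, cleared specimens, copper sulfate suppresses both pigment fluorescence and any immunolabel already bound, and its effect on pigment endures for weeks. We will therefore quench before adding antibodies. The post-staining order used for sections would risk underestimating positive volume.

Bleached, PBS-washed blocks will receive 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours with gentle shaking in darkness at room temperature. They will be washed in PBS twice for one hour and once overnight, then labeled and cleared with no further copper.

Because the evidence on timing is qualitative and findings differ among laboratories, each organ will first undergo validation. Matched pieces, with and without pretreatment and with and without primary antibody, will share acquisition settings. We will report background and background-subtracted signal separately for surface and center, since a ratio could conceal signal loss. Pretreatment will be adopted where pigment declines and labeling is retained, and may be omitted for lightly pigmented organs. No-primary controls will define the threshold for positive voxels.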